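A mycologist would naturally assume that a strain hardly needs the enzyme calcineurin if two different inhibitors barely slow its growth. Yet deleting the gene can harm that strain much more. Possibly both drugs enter poorly or are pumped out, leaving the enzyme partly active.

Similarly, a yeast beside a toxin-secreting neighbour may show no clearing, no death staining and no fall in colony count, while responding by elongating its cells. All three readouts register only inhibition or death. In both cases, several results carry little more weight than one, because a single limitation affects them all.

**Exercise**

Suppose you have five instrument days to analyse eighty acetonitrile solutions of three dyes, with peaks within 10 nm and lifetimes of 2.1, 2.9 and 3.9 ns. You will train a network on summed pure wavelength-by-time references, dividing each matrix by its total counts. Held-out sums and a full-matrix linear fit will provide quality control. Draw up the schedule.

**Solution**

The schedule relies on two controls with one premise, so they can pass together when it fails. Like the two drugs, the network and the fit have a common vulnerability: both expect mixtures to match summed references. Held-out sums, like the death readouts, cannot register what is missing. The network probably reads small spectral deviations as composition, so all eighty answers could favour whichever dye those deviations resemble.

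Adding an independent measurement exposes the problem, as in the fungi, but here you must also remove information from the input. On day one, record references in acetonitrile and several mixtures of known composition. On day two, form the sums, then scale every channel's decay to a peak of one. Exclude dim channels, using a fixed mask set where replicate lifetimes begin to scatter. Support for this recipe is limited, so compare both scalings on the known mixtures. Give the remaining three days to identically processed unknowns once that error is acceptable.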